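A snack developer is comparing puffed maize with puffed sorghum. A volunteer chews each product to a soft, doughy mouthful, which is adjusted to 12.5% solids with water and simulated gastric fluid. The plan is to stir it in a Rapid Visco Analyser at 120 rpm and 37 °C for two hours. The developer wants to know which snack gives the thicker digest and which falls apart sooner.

**1. Why might the ordinary cup give a misleading answer?**

Its smooth wall gives the cohesive mouthful nothing to break against. The lump can travel with the paddle, delaying breakdown and producing readings that poorly represent the digest. Cutting the paddle down probably worsens this.

**2. What should the developer change?**

The developer should leave the paddle whole and mount three upright plastic baffles, 1 × 1 × 50 mm each, at 120° intervals on the wall. Clearance then falls to about 1 mm. The strips must survive warm acid and allow free rotation. Because experience with this arrangement is limited, a pilot should confirm that no lump rides along and no hard particle jams it.

**3. How should a spiky trace be read?**

The final baseline compares thickness, although the baffles prevent absolute measurement. Spikes probably arise when fragments above roughly 2 mm catch, so the snack whose spikes end first probably disintegrates faster. This is qualitative evidence, which should be checked by neutralising and wet-sieving the digest the same day.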